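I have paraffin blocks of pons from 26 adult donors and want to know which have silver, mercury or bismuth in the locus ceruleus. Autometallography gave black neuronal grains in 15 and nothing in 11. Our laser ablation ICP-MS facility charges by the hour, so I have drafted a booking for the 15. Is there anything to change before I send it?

Book all 26, using adjacent sections. The stain is more sensitive, but develops only reactive inorganic deposits, whereas ablation measures every chemical form. Expect metal, usually silver, in half or more of your unstained donors. Evidence for that fraction is thin, so calculate your own from the 11. Ablation can miss sparse deposits that stain, so neither method can screen for the other. Where both are positive, mapped metals are only candidates. Restain a neighboring section after removing silver with potassium cyanide, following cyanide safety rules. Vanishing grains support silver, while surviving grains suggest mercury or bismuth.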